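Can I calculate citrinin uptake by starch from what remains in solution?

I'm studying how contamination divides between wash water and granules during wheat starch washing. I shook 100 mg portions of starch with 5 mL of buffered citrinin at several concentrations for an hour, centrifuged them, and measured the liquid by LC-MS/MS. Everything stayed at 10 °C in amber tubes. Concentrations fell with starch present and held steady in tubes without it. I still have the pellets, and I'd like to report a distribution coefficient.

Yes, the ordinary depletion calculation suits this experiment.

Disappearance becomes misleading when citrinin is heated with carbohydrate, as in baking. It then both degrades and forms covalent conjugates, and finding those requires real starch, amylase digestion and a search for products that have lost water and CO₂. Your samples stayed at 10 °C, so that thermal chemistry does not apply. You can treat this as a normal sorption measurement.

1. Prepare calibration standards in supernatant from starch shaken without citrinin. This prevents ion suppression by leached material from looking like uptake.

2. Take the reference concentration, C₀, from your starch-free tubes, using standards in plain buffer. Read the final concentration with starch, Cₑ, against the matched standards.

3. Confirm that an hour reaches equilibrium by shaking a few fresh tubes longer and checking that Cₑ has leveled off.

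4. Calculate uptake as q = (C₀ − Cₑ)V/m. Here V is 5 mL and m is 0.100 g, corrected for the starch's moisture. Concentrations in µg/mL give q in µg/g.

5. Plot q against Cₑ. Where the plot is linear through the origin, its slope is the distribution coefficient in mL/g. If it curves, fit an isotherm or report q/Cₑ at stated concentrations.

6. Check the mass balance as usual. Weigh the wet pellets, extract them with your validated citrinin solvent, and subtract the citrinin carried in the trapped liquid. The remainder should agree with qm within your method's recovery and precision.

7. Report replicate variation, temperature, buffer, pH and the ratio of solid to liquid. Citrinin is acidic, so its partitioning can depend on pH.

Describe the result as sorption to starch granules under those washing conditions. You do not need an enzyme digest or a conjugate search to support it.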